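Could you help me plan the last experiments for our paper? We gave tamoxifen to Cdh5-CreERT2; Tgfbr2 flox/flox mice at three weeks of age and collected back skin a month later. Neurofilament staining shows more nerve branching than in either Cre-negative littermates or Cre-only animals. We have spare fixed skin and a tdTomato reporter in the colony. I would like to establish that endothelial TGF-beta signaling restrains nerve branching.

You need a second driver. The perineurial cells that ensheath nerve bundles express VE-cadherin and are recombined by Cdh5-CreERT2, and receptor loss in them can alter branching. Neither of your controls separates them from endothelium.

First, induce reporter mice on your schedule and stain thick sections for CD31 and neurofilament. In single confocal planes, look for tdTomato-positive, CD31-negative sleeves around large axon bundles.

Next, sort on tdTomato, since CD31 selection discards perineurium. Ask whether cells with Krt19, Slc2a1, Itgb4 and Perp, but no Pecam1, express Tgfbr2 and lose it after induction.

If so, delete Tgfbr2 with Krt19-CreERT, which reaches perineurium and spares skin vessels. Labeling is sparse, so compare branch points per reporter-positive nerve against reporter-bearing controls. Match hair cycle stages, and check follicle morphology and cycling, since follicles also recombine. Reproducing the branching supports a perineurial role, while a negative result may only reflect sparse deletion. Your endothelial claim needs a driver verified to spare perineurium.

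Meanwhile, write that Tgfbr2 is required in Cdh5-expressing cells, with endothelial and perineurial contributions unresolved.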